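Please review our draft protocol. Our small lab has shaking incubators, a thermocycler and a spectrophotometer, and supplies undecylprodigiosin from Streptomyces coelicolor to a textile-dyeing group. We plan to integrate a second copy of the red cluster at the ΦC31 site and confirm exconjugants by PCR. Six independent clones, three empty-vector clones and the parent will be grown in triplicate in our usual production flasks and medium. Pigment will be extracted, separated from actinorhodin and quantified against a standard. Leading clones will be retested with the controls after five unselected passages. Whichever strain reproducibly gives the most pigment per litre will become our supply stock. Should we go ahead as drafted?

What I need from this protocol is a strain that reliably gives the most undecylprodigiosin per litre, so I should look for anything that could make it pick the wrong one.

A second red cluster might do little if precursor supply or regulation limits production. But the parent is in the comparison and can win, so that would be a disappointment without harming the supply. Integration at the ΦC31 site can itself alter antibiotic production, and exconjugants vary. The three empty-vector clones and six independent test clones should reveal both effects. PCR could also pass a partly deleted insert, which would matter for a claim about gene dosage, but here selection rests on measured pigment.

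Could that measurement mislead me? Actinorhodin is the obvious interference, since its absorbance overlaps and shifts with pH, but it is separated out before quantification against a standard. Undecylprodigiosin stays largely with the mycelium, and the draft includes extraction. A clone might make more per gram while growing poorly, but ranking per litre accounts for that. Streptomyces yields are sensitive to aeration and pellet formation, so I would worry about transfer to production if these weren't already the production flasks and medium.

That leaves a winner that doesn't last. Two long homologous copies could recombine, and the best of several noisy results tends to be an overestimate. Retesting the leaders alongside the controls after five unselected passages challenges both stability and luck. It can't establish indefinite stability, but a small lab starting flask batches from a stored stock doesn't need that.

I see little risk of adopting a worse strain than the current one, and would go ahead as drafted.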